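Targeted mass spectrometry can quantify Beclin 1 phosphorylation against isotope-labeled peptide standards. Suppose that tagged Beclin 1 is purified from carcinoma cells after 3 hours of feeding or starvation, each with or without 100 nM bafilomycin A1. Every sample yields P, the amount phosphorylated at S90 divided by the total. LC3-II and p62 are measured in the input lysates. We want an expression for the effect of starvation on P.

The instrument counts phosphate regardless of what caused its addition. Let untreated fed cells have P = b, and let starvation multiply this by s. Bafilomycin also stimulates S90 phosphorylation, by a factor d, so:

P(starved) = sb, and P(fed, drug) = db.

A treated reference gives sb/db = s/d, which understates s whenever d exceeds 1. Treating both samples cancels d only if the effects multiply, which is not assured for stimuli sharing one saturable site. We must therefore use:

s = P(starved, no drug)/P(fed, no drug)

d = P(fed, drug)/P(fed, no drug).

No dependable value of d is established, so measure it. If it rivals s, seek a briefer exposure that still accumulates LC3-II.

If reactive oxygen species account for d, as limited evidence suggests, it should approach 1 in a separate fed pair, with and without drug, pretreated for 1 hour with 5 mM N-acetylcysteine.

Flux still requires the treated samples. In each medium it is normalized LC3-II with drug minus that without, checked against drug-free p62 loss.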